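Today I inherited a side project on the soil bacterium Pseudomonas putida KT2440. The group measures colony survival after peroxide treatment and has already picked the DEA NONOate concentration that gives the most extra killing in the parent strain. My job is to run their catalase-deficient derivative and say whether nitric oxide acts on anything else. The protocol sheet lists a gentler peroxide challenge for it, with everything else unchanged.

The donor dose was optimized with catalase present. In E. coli K-12, sensitization through blocked respiration saturates at low NO, while excess NO protects, so the wild-type optimum can conceal that route in catalase mutants. This may not transfer to Pseudomonas, so I will check. I will find the lowest donor dose that stops oxygen uptake, then test from there to fivefold higher, alongside the inherited dose, at roughly bacteriostatic peroxide. Combined survival below the product of the single-agent surviving fractions would reveal sensitization that the inherited dose alone could miss.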